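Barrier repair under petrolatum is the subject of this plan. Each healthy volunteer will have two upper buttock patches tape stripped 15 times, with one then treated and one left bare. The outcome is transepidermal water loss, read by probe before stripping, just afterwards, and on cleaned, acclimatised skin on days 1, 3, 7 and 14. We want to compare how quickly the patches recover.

Use the freshly stripped reading as the starting point, as usual. Calculate percentage recovery as 100 × (stripped − follow-up) / (stripped − intact), and compare treatments within volunteers.

A shallower reference, near 10 strips, is needed when sequencing bacteria, because about 15 strips can leave too little bacterial DNA to profile. Water loss needs no bacteria and remains measurable as layers are removed, so the wound reading is valid. The effect of a given strip count is inconsistent between labs, so check that yours raises water loss clearly above intact values.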